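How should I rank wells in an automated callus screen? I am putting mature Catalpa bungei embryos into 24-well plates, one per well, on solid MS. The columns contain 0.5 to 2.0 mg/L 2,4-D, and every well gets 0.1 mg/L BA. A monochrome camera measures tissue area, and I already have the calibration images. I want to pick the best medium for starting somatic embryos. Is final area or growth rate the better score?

Every well pairs 2,4-D with very little cytokinin. Mature C. bungei embryos tend to respond to that combination with brown callus that dies after subculture, so either score could simply pick the largest doomed lump.

Give most of your wells to MS containing 0.2 mg/L NAA with 1.0, 1.5 or 2.0 mg/L BA. Incubate in darkness at 25°C, and on day 20 use colour images or your eyes to classify callus as green, yellow or brown. Rank media by wells with green callus divided by wells plated, breaking near ties by less browning. Somewhat over half is a reasonable hope at the upper two doses.

Don't reject a well for being compact and embryo-free. That green tissue needs a lit passage on DKW (2.0 mg/L BA, 1.0 mg/L zeatin, 0.1 mg/L NAA), after which the yellow-green pieces return to MS (1.5 mg/L BA, 0.2 mg/L zeatin, 0.1 mg/L NAA). Only then does a minority turn embryogenic. Support for this comes from a single genotype, so retain your well IDs and check that the ranking predicts embryos.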